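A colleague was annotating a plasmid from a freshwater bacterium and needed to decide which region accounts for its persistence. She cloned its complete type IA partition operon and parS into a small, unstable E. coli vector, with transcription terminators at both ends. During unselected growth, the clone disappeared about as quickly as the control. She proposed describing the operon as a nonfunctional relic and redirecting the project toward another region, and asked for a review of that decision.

The annotation should wait, because an active cassette could behave the same way. ParB assembles at parS and moves along the DNA, potentially silencing the replication and resistance genes of a small vector. Her terminators stop transcription but leave this movement unchecked, and spacers would be unreliable over the kilobases ParB can cover.

She should reclone the cassette between two symmetric, high-affinity lac operators, leaving all vector functions outside them. Above all, the backbone must carry lacIq. Bound LacI is the obstacle, and the host's supply is insufficient. Extra repressor can make the difference between most cells losing the plasmid and most keeping it.

She should then grow triplicate cultures of the empty and cassette vectors, each with and without lacIq, omitting antibiotics and lac inducers. At 0, 20 and 40 generations, she should score the proportion of colonies carrying plasmid. Stabilization that requires lacIq would suggest masked activity and overturn the relic label. Evidence for the barrier is narrow and indirect, so she should also compare copy numbers by qPCR.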